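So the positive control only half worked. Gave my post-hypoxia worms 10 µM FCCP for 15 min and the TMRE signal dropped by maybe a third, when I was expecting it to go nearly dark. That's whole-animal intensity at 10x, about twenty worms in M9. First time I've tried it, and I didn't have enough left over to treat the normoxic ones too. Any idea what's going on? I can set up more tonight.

Most likely too little FCCP got in, since 10 µM for 15 minutes is mild for worms with an intact cuticle. Whole-animal images also include gut autofluorescence and ingested dye, which FCCP won't remove, and hypoxia may have left less potential to lose.

Tonight, I'd run these:

- Give normoxic and post-hypoxia worms matched DMSO or 10, 50 and 100 µM fresh FCCP, imaging at 30 and 60 minutes. Wash off bacteria first. A deeper drop with dose points to delivery, while similar floors from different baselines point to prior depolarization.
- Include unstained worms to measure autofluorescence, and clear stained ones on dye-free food for an hour.
- Image head or body wall muscle at 40x or higher. If the mitochondrial pattern vanishes while the gut stays bright, your control worked. Bright puncta in post-hypoxia muscle may be TMRE-stained protein aggregates, which may or may not respond to FCCP, so note whether they persist and measure the mitochondria without them.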